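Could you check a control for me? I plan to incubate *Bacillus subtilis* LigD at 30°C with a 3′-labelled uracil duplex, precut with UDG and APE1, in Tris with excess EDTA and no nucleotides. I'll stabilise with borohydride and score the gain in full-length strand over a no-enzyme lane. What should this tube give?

Your mixture withholds things the enzyme normally works with, which can silence even a step that doesn't use them directly. That applies to removal of the 5′-deoxyribose phosphate. Unlike Pol β, this LigD detectably removes it only after the one-nucleotide gap is filled, so measuring release would call for Mn²⁺ and templated nucleotide, or a pre-filled nick. Expect the sugar to stay attached in your tube.

To mislead you, though, that would have to change what you score. You are counting sealed strands, and sealing requires divalent metal, which your EDTA removes. With or without the sugar, the strand stays broken.

Expect no gain in full-length product, and run the control as planned.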